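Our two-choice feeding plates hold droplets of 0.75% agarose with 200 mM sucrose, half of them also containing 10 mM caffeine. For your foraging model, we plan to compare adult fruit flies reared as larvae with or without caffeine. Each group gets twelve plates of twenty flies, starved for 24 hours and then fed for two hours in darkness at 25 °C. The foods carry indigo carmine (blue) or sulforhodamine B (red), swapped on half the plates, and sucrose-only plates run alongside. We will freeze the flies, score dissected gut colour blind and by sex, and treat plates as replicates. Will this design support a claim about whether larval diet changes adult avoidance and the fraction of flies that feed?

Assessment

Caffeine could blur the choice if it moved between foods. A small molecule diffuses through dilute agarose at roughly 0.0006 square millimetres per second, giving a spread of about 3 mm in two hours. That requires a continuous wet path, which separate droplets do not provide. Traces carried on feet would be nanolitres or less against droplets of microlitres, so the contrast should hold.

Loss of dye could make fed flies look unfed. However, a fly starved for a day will take a substantial fraction of a microlitre of 200 mM sucrose and store much of it in the crop, which empties over hours. Complete clearance within a two-hour assay with food continuously available is unlikely. Freezing stops further transit, and dissection reveals small meals that would be missed through the cuticle.

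Dye preference or altered appetite could masquerade as a change in avoidance. Yet a dye bias of ten percentage points would favour caffeine on six plates and oppose it on the other six, largely cancelling. The sucrose-only plates show whether rearing changes willingness to feed without caffeine present, and scoring by sex exposes any imbalance between groups. Sugar does soften bitterness, but 10 mM caffeine is aversive to flies, and equal sucrose in both foods leaves no reward for tolerating it.

Sampling noise sets the size of effect that can be claimed. Twenty flies give a standard deviation of at most 11 percentage points per plate, perhaps 15 after allowing for non-feeders and plate variation. Twelve plates per group then give a standard error near six points for the difference, so shifts of roughly 17 points should usually be detected. Precision for the fraction feeding will be similar, or better if most flies eat, and treating plates as replicates accounts for flies influencing one another.

The design is very likely to support a claim about moderate or large changes in both avoidance and the fraction feeding. Run it as described.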